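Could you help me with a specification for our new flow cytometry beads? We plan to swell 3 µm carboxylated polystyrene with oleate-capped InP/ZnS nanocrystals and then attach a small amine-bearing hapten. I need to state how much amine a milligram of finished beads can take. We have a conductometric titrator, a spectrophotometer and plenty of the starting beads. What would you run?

I would assay the finished beads with a releasable reporter. In 2 µm carboxylated polystyrene, oleate-capped CdSe/CdS dots loaded by swelling gather at the surface and remove about two-thirds of small-amine coupling, although titration shows more acid. Your InP beads may behave differently, so start with this assay and include the starting beads for comparison.

Activate with EDC/sulfo-NHS, couple the cleavable amine N-APPA overnight, wash, and treat with TCEP. Read the freed 2-thiopyridone in the supernatant at 343 nm (ε = 8,000 M⁻¹cm⁻¹). Raise the dose until the result levels off, and put that value, per milligram, in your specification.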